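Liquid from boiled bacterial spores absorbs at 270 nm, and this is taken to measure their dipicolinic acid. Mutants with almost none can nevertheless look normal, because some unidentified material absorbs at that wavelength as well.

Bacteria in brown wood hydrolysate can lighten it, probably by degrading its components. The lost colour offsets their increasing cloudiness, so growth reads low. Both measurements include a contribution that the ordinary blank lacks.

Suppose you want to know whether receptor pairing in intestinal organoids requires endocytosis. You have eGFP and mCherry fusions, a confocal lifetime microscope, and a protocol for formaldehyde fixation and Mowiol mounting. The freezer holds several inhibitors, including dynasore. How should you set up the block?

Any inhibitor puts new material into an optical measurement, and whatever it emits will be counted with the label.

| Case | Target | Intruder | Error |
|---|---|---|---|
| Spores | Dipicolinic acid | Unknown absorber | Defect hidden |
| Cultures | Cloudiness | Fading colour | Growth hidden |
| Organoids | Donor decay | Drug fluorescence | Possibly false FRET |

In cultured cells, dynasore's broad fluorescence can outlast fixation, permeabilisation, borohydride and rinsing, enter the mountant, and shorten apparent eGFP lifetime from about 2.0 to 0.7 ns. Suspect this in organoids too. A treated donor reference cannot reliably correct it, since the drug's photon share depends on expression.

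Before choosing, mount empty, unlabelled and donor-only samples with each candidate or vehicle. Reject compounds that appreciably brighten either channel or shorten the donor lifetime. Then confirm that any apparent FRET also lowers acceptor anisotropy.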